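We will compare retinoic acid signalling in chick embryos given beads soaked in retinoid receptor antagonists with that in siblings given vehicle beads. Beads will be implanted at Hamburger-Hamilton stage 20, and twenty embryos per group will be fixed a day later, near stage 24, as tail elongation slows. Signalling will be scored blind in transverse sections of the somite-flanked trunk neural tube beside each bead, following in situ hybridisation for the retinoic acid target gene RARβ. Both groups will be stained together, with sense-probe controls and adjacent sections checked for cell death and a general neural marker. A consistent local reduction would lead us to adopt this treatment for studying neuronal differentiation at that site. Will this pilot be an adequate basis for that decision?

A paler patch of RARβ stain beside a bead means less transcript, provided the sections were processed alike. Does less transcript mean less retinoic acid signalling? RARβ is a direct target with a retinoic acid response element in its promoter, so that connection is close. Staining the groups together, with sense controls and blind scoring, deals with the main technical alternatives.

But will there be any signalling to inhibit at stage 24? The slowing of tail elongation makes me pause, because retinoid synthesis and responses change in the tail bud around then. The scored tissue, though, is trunk neural tube flanked by somites. Neighbouring mesoderm supplies retinoic acid there, limb-level motor neurons also make it, and the neural tube expresses RARβ at these stages. I therefore expect vehicle embryos to have a signal with room to fall.

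Is a day a sensible interval? Antagonists act on receptors already present, and existing transcripts should turn over within hours, while a bead goes on releasing compound locally. Exhaustion of the bead could allow recovery and hide an early effect. Yet that would produce a negative result, and adoption depends on seeing a consistent reduction, so it would not mislead them into adopting the treatment.

Could damage imitate inhibition? Dead or missing neural cells would also give less stain. Vehicle beads reproduce the wound and solvent exposure, while the adjacent sections would reveal drug-related death or loss of neural tissue. A preserved neural marker alongside reduced RARβ would make general injury an unlikely explanation.

Finally, might variable bead placement create a chance difference? It should add scatter to both groups, and with twenty embryos in each, scatter is very unlikely to yield a consistent reduction beside antagonist beads alone.

Yes, I think the pilot is an adequate basis for the decision, and I am fairly sure of that. It tests the treatment in the tissue where differentiation will be studied, so go ahead as planned.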